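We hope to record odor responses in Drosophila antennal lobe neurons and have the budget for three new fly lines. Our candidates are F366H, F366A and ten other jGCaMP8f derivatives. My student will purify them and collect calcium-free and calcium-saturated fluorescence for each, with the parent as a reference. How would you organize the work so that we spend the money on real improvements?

Put magnesium in the screening buffer before you eliminate anything. Purified jGCaMP8f glows more brightly without calcium when 2 mM magnesium is present, and retains only about a quarter of its range. F366H and F366A retain considerably more. Leave out this cytosolic ion and a valuable derivative can seem hardly worth a fly line.

Have your student match the proteins at 0.5–1 μM in 50 mM HEPES, 100 mM KCl, 5 mM EGTA and 2 mM MgCl₂ (pH 7.5, 20°C). Take readings before and after saturating CaCl₂, maintaining pH. Select three by the after-to-before ratio, with an eye on saturated brightness, where F366H gives up more than half.

Treat the effect as something to watch for in your other ten derivatives. Its size is not established for them or under fly cytosolic conditions. Purified range can also overstate a cellular benefit, and a win in neurons would not show that magnesium was the reason.

Compare the three lines with jGCaMP8f and GCaMP6f flies using your own odors, and commit to the best reporter in the antennal lobe.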